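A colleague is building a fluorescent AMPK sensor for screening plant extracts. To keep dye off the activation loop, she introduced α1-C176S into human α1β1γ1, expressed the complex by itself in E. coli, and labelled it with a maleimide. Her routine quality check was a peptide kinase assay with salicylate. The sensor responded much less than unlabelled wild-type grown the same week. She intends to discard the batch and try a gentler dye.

Recording this batch as damaged would blame the dye for behaviour expected of healthy C176S. During bacterial expression, wild-type phosphorylates its own β1-Ser108 on somewhat more than half of its molecules, which stabilises the pocket where salicylate binds. C176S leaves that site without detectable phosphate, although the enzyme still works. Her reference and her sensor therefore probably differed before any dye was added.

She should keep the batch and confirm that the replaced cysteine is the one two residues after the conventional Thr172. Next she should blot equal amounts of untreated wild-type, unlabelled mutant and labelled mutant, with CaMKK2-treated wild-type as a positive control. Total α1 should match, and total β1 will reveal any subunit loss. Among the untreated samples, none should show pThr172 and only wild-type should show pSer108.

The deciding test is to give A-769662 and AMP together, since this pair activates the unphosphorylated enzyme synergistically. If labelled and unlabelled mutant respond alike, this assay gives no reason to change dyes. If only the unlabelled mutant responds, labelling damage becomes a fair suspicion.

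Before using wild-type as a benchmark again, she must bring the proteins to the same phosphorylation state. She can dephosphorylate them all, but for a sensor meant to detect single activators it is more useful to treat them all with CaMKK2 and MgATP. This phosphorylates Thr172 and lets the enzyme modify its own Ser108. She should sample until both sites level off and, if possible, confirm occupancy by mass spectrometry, because the nearby substitution could alter pThr172 antibody binding. The mutant should then respond to AMP and A-769662 separately, and she can repeat her salicylate check.

The evidence for this effect is narrow and covers only bacterial α1β1γ1. She should measure her own wild-type occupancy and check any other cysteine replacement separately.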